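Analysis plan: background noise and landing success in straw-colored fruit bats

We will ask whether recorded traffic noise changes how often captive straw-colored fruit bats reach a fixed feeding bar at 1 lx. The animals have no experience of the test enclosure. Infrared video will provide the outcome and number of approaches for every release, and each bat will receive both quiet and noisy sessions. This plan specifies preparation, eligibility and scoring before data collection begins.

Each bat will be trained to criterion in a lit enclosure and retrained at 1 lx before contributing test data. Using 1 lx from the outset could prevent animals from learning a location they could otherwise reach at that level, leaving no reliable baseline against which to measure noise.

This precaution comes from sparse evidence in Egyptian fruit bats, which probably memorize layouts visually. Our species is also highly visual but lacks their tongue-click sonar, so transfer is uncertain. We will check that the first animals fly safely and regain criterion at 1 lx before enrolling the rest.

1. We will fix the bar, mark its exact position and light the enclosure to about 28 lx. Bats will explore until they find the reward, with inaccessible fruit placed elsewhere to control for smell.
2. With the lights still on, we will vary release sites and allow three minutes of rest after landings. The criterion is at least 80% success on two consecutive days.
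3. We will reduce the light to 1 lx, alter nothing else, and train each bat for as long as it needs to meet the criterion again.
4. Only bats passing at 1 lx will enter testing. Those that stall will receive further lit practice or gradual dimming, although neither remedy has been validated. We will revisit lighting before recruiting replacements.
5. Success will be calculated as releases ending on the bar divided by all releases. Repeated approaches will count, and direct landings will be tabulated separately, so that circling does not disqualify trained animals.
6. We will estimate the noise effect from each bat's difference between noisy and quiet sessions, and report all exclusions.
7. To assess reliance on memory, we will shift the bar about 15 cm on at most one mid-session trial daily and note flights toward its former position. These trials will be excluded from the noise comparison.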